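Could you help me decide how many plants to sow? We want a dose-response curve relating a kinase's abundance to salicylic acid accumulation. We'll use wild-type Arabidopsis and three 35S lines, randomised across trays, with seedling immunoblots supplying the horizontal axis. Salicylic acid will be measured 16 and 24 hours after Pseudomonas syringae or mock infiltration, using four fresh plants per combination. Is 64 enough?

Tray position would be the usual concern, but randomising takes care of that. Your count depends more on the fact that dose and response come from different biological states. When a stimulus can alter the dose itself, a value taken beforehand puts points in the wrong place, however well they are replicated. Your seedling blots could stretch or compress the axis, and lines that converge during infection would look like a saturating response.

The output of a 35S construct can drop, persist or climb within a day in Pseudomonas-infiltrated leaves. Nobody knows why labs get different answers, so you need your own measurement. The wild-type point may move too, since native induction can wipe out even a fivefold transcript difference.

Sow 80, plus spares: your 64, and four untreated plants per genotype as a baseline. Infiltrate enough leaves per plant to divide each harvest among hormone, RNA and protein extractions. Use assays that detect native and transgenic kinase together, with references verified as stable during infection. At both times, compare each infected line with its mock to see what it retains, and with infected wild type to see whether it still overexpresses. Then plot salicylic acid against the kinase protein measured in that same tissue.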